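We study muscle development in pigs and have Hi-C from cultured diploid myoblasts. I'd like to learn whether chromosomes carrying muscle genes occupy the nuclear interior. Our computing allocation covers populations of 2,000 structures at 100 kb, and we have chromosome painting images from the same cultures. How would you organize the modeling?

First establish how far down to retain interchromosomal contacts. A conventional 1% floor discards a huge number of infrequent encounters that together determine where territories lie. For 1,000 structures at 200 kb, aim for about 0.002, as even 0.008 is too restrictive. That guidance comes from narrow, noise-free simulation evidence, and your resolution and population size require their own calibration.

1. Build a population with your settings, designate it as ground truth, and simulate its contact map.
2. Reconstruct it three times at each of several interchromosomal cutoffs, such as 0.008, 0.004, 0.002 and 0.001. Hold the intrachromosomal cutoff fixed.
3. Pick a value that recovers the known radial profiles. Expected occurrences equal 2,000 × p, but do not reject a cutoff simply because this gives only a handful.
4. Fit the real myoblast map in descending probability stages to that value, cycling between contact assignment and optimization until convergence.
5. Check whether late stages differ more than independent runs, which signals remaining cutoff dependence.

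Finally, test territory positions against your painting images, keeping those out of the fit.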